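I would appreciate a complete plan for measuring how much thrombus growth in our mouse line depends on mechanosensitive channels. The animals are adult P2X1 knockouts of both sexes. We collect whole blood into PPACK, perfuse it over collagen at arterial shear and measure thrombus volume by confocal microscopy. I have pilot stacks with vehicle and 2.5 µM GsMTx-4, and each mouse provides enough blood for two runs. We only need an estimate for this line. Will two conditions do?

Yes, vehicle against GsMTx-4 is the right comparison for these animals. It can overstate the mechanosensitive contribution when platelets have working P2X1, because that channel supports thrombus growth and this dose reduces its calcium responses by about 40% in human platelets. In such blood, you would compare the P2X1 antagonist NF449 alone with NF449 plus GsMTx-4. Your mice lack P2X1, so those arms would use up scarce blood for no benefit.

1. Divide each animal's blood into two equal aliquots, keeping the anticoagulant and platelet label identical.
2. Add 2.5 µM GsMTx-4 to one and the same volume of solvent to the other. Use a fixed pretreatment time of at least thirty seconds.
3. Perfuse both over the same batch of collagen at the same shear rate and temperature, for the same duration. Alternate which goes first between mice, so that sample age does not favour either condition.
4. Image preselected positions along the channel. Measure volumes using a single thresholding rule, with the treatment labels hidden.
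5. Average the fields within each run, giving one vehicle volume (C) and one GsMTx-4 volume (G) per mouse.
6. Calculate 100 × (1 − G/C) for each animal. Show the individual values with their mean and confidence interval, counting mice as the replicates.
7. Using a separate blood collection, check shear dependence by testing collagen-induced aggregation in stirred platelet suspensions. GsMTx-4 should spare it. If it does not, investigate a broader effect on activation before interpreting the flow result.

Report the outcome as the GsMTx-4-sensitive percentage of vehicle-treated thrombus volume in this knockout line. Piezo1 is the most likely channel behind such an effect, but you would need genetic evidence on Piezo1 itself to make that attribution.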